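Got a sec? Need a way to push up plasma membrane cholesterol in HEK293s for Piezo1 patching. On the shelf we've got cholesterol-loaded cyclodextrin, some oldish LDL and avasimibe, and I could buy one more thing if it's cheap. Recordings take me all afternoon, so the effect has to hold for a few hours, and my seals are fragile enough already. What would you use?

Use the cholesterol-loaded cyclodextrin. It delivers straight to the plasma membrane within minutes. Old LDL may be oxidised and has to pass through lysosomes, while avasimibe raises surface cholesterol unreliably and could have its own effects on the channel.

I'd start at about 2.5 mM, expressed as cyclodextrin, in serum-free medium for 30 minutes at 37°C, going up to 5 mM for an hour if needed. Check whether the label gives the mass of cholesterol or of the whole complex. Make it fresh, filter it at 0.22 µm, and wash three times before patching, since crystals and residual cyclodextrin won't help your seals. Poly-lysine coating helps the cells survive the washes.

Enrichment generally lasts a few hours in serum-free solution, but I'd stagger the loading, starting a coverslip every hour and recording each within about 90 minutes of washout. Give them ten minutes in bath solution first, and interleave controls with the same serum-free exposure. Empty cyclodextrin isn't a vehicle control, because it strips cholesterol.

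Spend the money on filipin. Fix spare coverslips immediately after loading and at two and four hours, then stain at 50 µg/ml alongside untreated cells. If the surface signal holds, you can load a single batch at lunchtime from then on.

If seals suffer, halve the concentration or loading time, and try slightly smaller, fire-polished pipettes. Keep their size consistent between groups, since patch geometry changes the tension you get from a given pressure. If that still fails, overnight loading with fresh LDL at around 50 µg/ml is gentler, though the increase will be smaller.

Collect full pressure or indentation response curves and inactivation kinetics, since cholesterol may alter Piezo1 gating without much change in maximum current. Note the time since washout for each cell so you can spot any drift.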